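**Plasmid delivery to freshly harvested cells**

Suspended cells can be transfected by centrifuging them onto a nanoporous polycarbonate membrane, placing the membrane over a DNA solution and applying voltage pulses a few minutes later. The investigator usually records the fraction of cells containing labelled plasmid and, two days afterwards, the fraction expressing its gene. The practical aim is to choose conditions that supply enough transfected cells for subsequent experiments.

These measurements arise from events at the contact between cell and pore. A closely sealed cell experiences a concentrated electric field there, whereas a gap lets current escape around it. Centrifugation brings cells to the membrane, but tight contact probably also needs rapid adhesion. Surface chemistry therefore matters even when pulses are well optimised.

With INS-1 beta cells, expect very little delivery on bare, polyvinylpyrrolidone-coated or fibronectin-coated polycarbonate, and dramatically more on alumina. Other lines need their own pilot, and the sealing mechanism remains an inference. The fibronectin evidence is slight and does not apply to cells cultured on the membrane for hours.

1. Choose 200 nm pores at about 0.6% porosity. Wider pores risk more death, and sparser pores reach fewer cells. Estimate pores per cell as porosity fraction × (cell diameter / pore diameter)², about 15 for a 10 µm cell.
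2. Add about 12 nm of alumina by atomic layer deposition at 90 °C. This is the decisive step. Pores narrow by about 24 nm, but narrowing does not account for the benefit.
3. Centrifuge about 2,700 cells/mm² at 200g for one minute, and set the membrane on 0.2 mg/ml labelled plasmid in water.
4. Begin with two 40-second trains of 28 V, 200 µs pulses at 40 Hz, with electrodes 0.5 mm apart.
5. Compare candidate surfaces with alumina at the intended spin-to-pulse delay, measuring the label immediately. When delivery is weak, look for clumping before raising the voltage.
6. Reseed known numbers, including untreated cells and cells pulsed without plasmid. Measure expression and absolute counts at 48 hours, since viability stains miss cells that wash away.

Alumina nanostraws with an alumina-coated floor can raise immediate delivery further, but greater delivery may leave fewer cells. If counts fall, try less plasmid, recognising that more cells may be missed.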